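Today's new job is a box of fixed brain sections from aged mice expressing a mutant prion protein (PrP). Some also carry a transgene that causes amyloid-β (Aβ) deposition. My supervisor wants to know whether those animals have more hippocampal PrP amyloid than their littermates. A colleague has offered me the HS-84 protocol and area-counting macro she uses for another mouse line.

First I need to know what HS-84 labels in these animals. In human F198S prion disease, it can skip cerebellar PrP cores that thioflavin S stains and light a border that is probably Aβ. Yet it labels A117V plaques. That evidence is slender and cannot predict my mice, but similar behaviour would make extra Aβ look like extra PrP amyloid.

For both genotypes, I need adjacent sections stained with HS-84, thioflavin S, a mid-region PrP antibody and an Aβ antibody. I will omit formic acid from the dye slides and borrow her positive tissue as a run control.

Cores positive for both thioflavin S and PrP will be my reference. I will grade centres and borders separately, checking Aβ in every mouse. HS-84 qualifies only if it reproduces those cores. Otherwise I will measure with thioflavin S.

Either dye can pick up Aβ, so both immunostains must guide the outlines. After excluding Aβ deposits, I will compare genotypes on 100 × confirmed core area / sampled hippocampal area, keeping total PrP staining separate.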